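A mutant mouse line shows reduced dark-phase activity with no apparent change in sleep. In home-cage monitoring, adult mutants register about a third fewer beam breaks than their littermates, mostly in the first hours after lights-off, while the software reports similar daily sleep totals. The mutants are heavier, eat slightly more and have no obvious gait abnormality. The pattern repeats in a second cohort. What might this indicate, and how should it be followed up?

The mutants probably do move less, but their sleep is still an open question. Beam systems infer sleep from stillness, so quiet wakefulness can count as sleep, while a larger sleeping mouse may trip beams with small movements. Beam scoring can hide excess sleep in diet-induced obesity, even across several cutoffs, and might do so in both mutant cohorts. Alternatively, they may simply move less while awake. With the extra weight and eating, this suggests altered energy balance, although the inactivity could be a consequence of weight.

First, replot counts hourly and separate ambulation from repeated breaks of one beam. Check beam height and scoring against infrared video in both genotypes, especially after lights-off. Report the counts as locomotor activity. Any sleep claim, including "no change", needs EEG/EMG.

Then record young mutants before their weights diverge, since early inactivity would argue against weight as the cause. Follow with body composition, indirect calorimetry and pair-feeding.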